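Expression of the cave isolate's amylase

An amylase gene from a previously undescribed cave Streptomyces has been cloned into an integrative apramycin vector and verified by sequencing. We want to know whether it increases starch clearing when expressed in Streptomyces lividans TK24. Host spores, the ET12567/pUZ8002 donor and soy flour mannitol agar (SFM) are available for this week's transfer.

The recipient is TK24, and only the gene comes from the cave. Untested recipients warrant parallel casein starch plates and another donor because SFM can fail outright. TK24 mates reliably on SFM, so proceed normally.

1. Plate heat-treated spores with washed donors on SFM containing 10 mM MgCl₂, since these conditions are established.
2. Overlay with nalidixic acid and apramycin after 14–20 hours at 30 °C to select exconjugants.
3. Confirm integration by PCR, then compare clearing against an empty-vector strain to account for host activity.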